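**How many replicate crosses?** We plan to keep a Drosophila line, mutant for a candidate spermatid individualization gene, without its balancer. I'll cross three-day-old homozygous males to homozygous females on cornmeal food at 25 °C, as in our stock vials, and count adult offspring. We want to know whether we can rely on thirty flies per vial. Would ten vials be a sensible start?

**Best answer**

A fertility test on such a mutant makes me pause, because a convenient sign can overstate a success that it doesn't directly measure. Malaria cysts in a mosquito's gut do this in the heat, when many infections never reach the salivary glands. In flies, even fertile males with tidy actin cones and large bulges can have about half their cysts fail. Claiming normal individualization would require electron microscopy of membrane enclosure and cytoplasm clearance.

Your decision, however, concerns offspring per vial, which is exactly what you're counting. Failed cysts may well be present, but any cost is already in that number.

Start with ten vials at your usual parent density and transfer interval. If they all comfortably exceed thirty, set up the homozygous stock.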